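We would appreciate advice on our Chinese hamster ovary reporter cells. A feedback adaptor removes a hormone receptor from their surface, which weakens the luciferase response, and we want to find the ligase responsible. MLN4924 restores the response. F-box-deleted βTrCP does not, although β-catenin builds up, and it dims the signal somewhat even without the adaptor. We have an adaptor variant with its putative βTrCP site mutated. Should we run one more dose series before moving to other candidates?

Rescue by F-box-deleted βTrCP depends on the substrate and readout, so β-catenin can accumulate while a dependent receptor stays suppressed at every dose. Another series cannot exclude the ligase. How often this happens is unknown, but you can settle your own case.

Use CRISPR to remove both βTrCP paralogs and verify each allele by sequencing. Then stably put back βTrCP1 alone and βTrCP2 alone. This controls for clonal effects and reveals any preference, like that of HIV-1 Vpu for βTrCP2.

Because treatments can shift your baseline, express results as luciferase without adaptor divided by luciferase with adaptor, within each line and treatment. A required ligase gives a value nearer one after knockout and a higher value again after the relevant add-back. Measure surface receptor too, and include a known dependent target and an insensitive one.

Assay your variant beside the normal adaptor in all four lines. Expect them to converge in the knockout and separate on restoration, provided the mutation spares other binding partners. Change candidates if suppression persists in the verified knockout while the dependent control recovers.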